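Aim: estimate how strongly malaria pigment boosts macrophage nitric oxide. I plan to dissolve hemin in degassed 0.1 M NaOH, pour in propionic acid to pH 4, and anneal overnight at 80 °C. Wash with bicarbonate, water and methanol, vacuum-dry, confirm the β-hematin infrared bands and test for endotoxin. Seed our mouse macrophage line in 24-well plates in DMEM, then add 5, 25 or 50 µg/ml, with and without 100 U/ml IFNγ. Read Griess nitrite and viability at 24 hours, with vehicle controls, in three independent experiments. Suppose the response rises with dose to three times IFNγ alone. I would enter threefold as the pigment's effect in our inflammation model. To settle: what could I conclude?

Several things could produce a false rise in nitrite here. Endotoxin synergizes strongly with IFNγ, but you are testing for it. Free heme has effects of its own, but the bicarbonate washes should remove most of it. Suspended pigment absorbs at the Griess wavelength, but your wells without IFNγ would expose that, and the viability readings cover cell loss. The enhancement would probably be real.

The harder question is whether its size belongs to malaria pigment or to your preparation. Pouring acid into alkaline hemin precipitates it rapidly, which tends to give small, aggregated crystals, possibly with poorly ordered material remaining after annealing. Parasites grow fairly uniform, faceted crystals, roughly half a micrometre to a micrometre long. The infrared bands confirm the iron-carboxylate linkage but say little about size or shape. Because macrophages encounter particles and surfaces, equal masses of two preparations can differ in uptake and potency despite matching spectra. Natural pigment also carries lipids and proteins that may alter the response. Neither a clean dose response nor repeating the same synthesis would reveal this mismatch.

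The ratio also depends on its denominator. A response still rising at 50 µg/ml gives you one point on a curve, tied to how strongly this line responds to 100 U/ml IFNγ.

You could conclude that this β-hematin preparation raises IFNγ-induced nitrite up to threefold in this mouse line at these doses. I am fairly confident that entering it as the pigment's general effect risks a substantial error, though I cannot predict the direction. Before fixing the parameter, I would check crystal size and shape by electron microscopy and run parasite-derived hemozoin alongside at matched heme content, using that dose curve for the model if the two disagree.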